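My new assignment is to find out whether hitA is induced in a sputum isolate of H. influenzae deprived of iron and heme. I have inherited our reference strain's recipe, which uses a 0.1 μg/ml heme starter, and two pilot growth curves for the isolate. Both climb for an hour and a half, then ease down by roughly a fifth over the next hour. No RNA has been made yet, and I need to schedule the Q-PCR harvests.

Could I simply harvest at the top of the curve? That would not protect me, because transcript yields may already be unreliable by then, however mild the subsequent loss. Nobody knows quite when the trouble begins, so going slightly earlier is guesswork. What I should change is the starter. I'll try about 2 μg/ml heme, wash as before, and follow counts well past my last harvest. I'll trust hitA values only once the dip is gone and separate cultures agree in total RNA and target yield, even at the earliest time point.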